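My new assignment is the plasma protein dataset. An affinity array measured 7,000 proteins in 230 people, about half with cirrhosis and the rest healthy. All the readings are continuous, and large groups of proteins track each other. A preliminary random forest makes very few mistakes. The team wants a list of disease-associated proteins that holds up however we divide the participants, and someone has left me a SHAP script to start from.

I need stable ranks above all. If I require a protein to be selected in every split, one slip removes it, and correlated proteins readily trade places. The script could return an empty consensus alongside excellent predictions. Averaged Gini importance tends to give more repeatable selections, so I will begin there.

I will create ten train/test splits and grow 20 forests per training set, each with a fresh seed and its own validation holdout. For each protein, Gini importance adds up the sample-weighted drops in 2p(1−p), with p the proportion of cirrhosis cases at a node. I will normalize each forest's vector and take the mean of the 20.

Next I will order those means from high to low and draw a chord between the ends. The point lying farthest beneath it marks the knee, and proteins ranked ahead of it stay. A preset top fifty would assume a size I do not know. I will refit on what remains for up to five rounds, storing median AUC and the proteins picked in all ten splits, eight or more, and one or more.

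The nearly flawless classifier makes the stopping point important. A few proteins could maintain its score while I prune away many informative ones. I will look first at the best median AUC, then work backward if that round leaves only a handful.

Before reporting, I want the consensus size to plateau as I add splits, and test AUC to remain good and close to the all-protein model's. Experience elsewhere is mixed, and arrays may behave differently from metagenomes, so I will run SHAP on these exact splits and compare how often each protein is chosen.

Gini favors many-valued predictors, so adding categorical covariates would mean reconsidering it. Selection and round choice also flatter my AUCs, and repeatable proteins are not necessarily truer markers. I will request an independent cohort for confirmation.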